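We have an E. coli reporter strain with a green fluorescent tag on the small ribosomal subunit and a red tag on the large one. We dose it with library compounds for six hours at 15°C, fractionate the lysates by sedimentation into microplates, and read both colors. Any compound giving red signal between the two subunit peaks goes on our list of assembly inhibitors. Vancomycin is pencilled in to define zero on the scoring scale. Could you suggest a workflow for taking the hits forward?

Your list could include compounds that merely injure cells, and your zero could contain the very signal you are scoring. Vancomycin can generate a particle of about 40S over one cold doubling, and a red tag glows whether its subunit is half built or damaged. Lysis is a tentative explanation, and little is known about other drugs or conditions, so test this in your strain.

First, establish the reporter's generation time and MICs at 15°C. Give each time point its own vehicle, vancomycin and tetracycline samples, and let vehicle define zero. Tetracycline shows the particles that impaired translation can cause.

Second, and most importantly, rescreen across time. Supply [14C]-uridine together with the compound and collect at roughly 1%, 15% and 100% of a generation, measuring counts and A260 as well as fluorescence. Favor hits that trap new RNA within minutes, and regard late arrivals as possible injury.

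Third, watch for falling turbidity and RNA in the medium. If either occurs, or vancomycin gains a peak, score earlier samples.

Fourth, map 5′ ends by primer extension and divide immature by total for each rRNA. Compare with the corresponding vehicle wells, because over a third of 16S can be unprocessed in healthy 30S fractions. Use absolute 16S and 23S quantities to confirm the subunit.

Fifth, run mass spectrometry with 15N-labeled ribosomes as the standard. Finding RbfA or DeaD is more telling than missing late proteins, which breakdown also explains.

Sixth, ask whether the particle can finish. Wash away the compound, add unlabeled uridine in 1000-fold excess, and allow three hours for counts to shift into mature ribosomes. Chase vehicle cells too, as leftover label keeps entering for around thirty minutes.

Finally, reserve the term "direct inhibitor" for hits that spare bulk translation, cell-free translation and ribosomal protein synthesis at concentrations above their MIC.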